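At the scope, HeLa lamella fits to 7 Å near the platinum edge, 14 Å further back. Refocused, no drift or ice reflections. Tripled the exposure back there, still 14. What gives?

Most likely the lamella is wedge-shaped and thicker at the back, which is common because milling is less effective further from the platinum edge. Thicker material loses more electrons to inelastic scattering and spans a wider defocus range, which probably washes out the outer Thon rings. On a lamella lying flat, extra exposure tends to raise the fit's confidence score while barely changing its resolution, which would explain why you're still at 14 Å.

To check now, compare mean counts at the front, at the back and over vacuum, using the same exposure with the energy slit in. At 300 kV, thickness is roughly 300 to 400 nm times the natural log of vacuum counts over sample counts. About 60% transmission means 150 to 200 nm, while 40% means around 300 nm or more.

If the back is darker, return to your normal dose and collect in the thinner front region, keeping the platinum out of view at high tilt. The back may still do for morphology. A sharply bounded dark patch suggests a dense organelle or surface contamination, so try moving sideways.

If transmission is similar, inspect the fit itself. Widen the defocus search, fit from about 30 to 8 Å, and tilt to cancel the milling angle so the lamella lies flat.

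Next time you mill, finish at 30 to 50 pA with about 0.5° of overtilt to thin the back. Shorter lamellae are also easier to keep even.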